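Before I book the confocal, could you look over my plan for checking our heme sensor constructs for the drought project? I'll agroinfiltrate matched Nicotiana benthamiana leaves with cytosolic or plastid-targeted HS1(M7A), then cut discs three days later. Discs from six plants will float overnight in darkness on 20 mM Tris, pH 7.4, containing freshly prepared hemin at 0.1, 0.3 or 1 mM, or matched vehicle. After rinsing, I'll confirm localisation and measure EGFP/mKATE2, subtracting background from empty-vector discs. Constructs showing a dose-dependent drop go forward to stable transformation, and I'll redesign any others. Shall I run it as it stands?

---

Would a flat response mean a broken construct? That is what the redesign rule assumes. Heme quenches EGFP when it binds the sensor, so added hemin can lower the ratio only if empty sensor remains. M7A weakens binding, but it still binds ferrous heme in the nanomolar range. Plastids make heme, so a good sensor there might already be largely occupied. I cannot assume spare capacity in the cytosol either.

Will the hemin even arrive? It aggregates near neutral pH and must pass the cuticle or enter at cut edges. Reaching the stroma means crossing the plastid envelope too. Fresh solutions and a long, concentrated soak help, but cells also bind and degrade heme. A working sensor could therefore stay flat, though results with hemin differ between labs.

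Could a bad sensor show a drop? Darkness limits photodamage, rinsing removes much of the light-absorbing surface hemin, and empty-vector discs address autofluorescence. Matched vehicle covers the buffer and solvent. Injury at 1 mM could still acidify cells and dim EGFP. I would distrust a fall seen only there, but a graded fall starting at 0.1 mM would be reasonably persuasive.

So which mistake is likelier? I think it is discarding a good construct, especially the plastid one. I cannot tell whether saturation or delivery would dominate, but I am fairly confident that hemin alone cannot justify redesign.

What gets around both? I can lower the cell's own heme. Succinylacetone is small and soluble, and it blocks an early step in tetrapyrrole synthesis. An occupied, working sensor should then show a rising ratio.

Book the confocal, but add a succinylacetone arm, infiltrated a day or two before imaging. Run a binding-dead sensor in each compartment through the same treatments. Advance any construct that falls with hemin or rises with depletion relative to that control.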